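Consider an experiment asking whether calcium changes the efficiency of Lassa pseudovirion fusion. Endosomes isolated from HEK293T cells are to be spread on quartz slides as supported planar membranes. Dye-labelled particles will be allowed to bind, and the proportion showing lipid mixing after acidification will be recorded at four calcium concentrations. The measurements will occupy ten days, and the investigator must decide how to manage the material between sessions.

The endosomes belong in the refrigerator. Although freezing at −80 °C suits many biological stocks, it leaves these vesicles forming irregular membranes that cannot support fusion. Particles still attach in normal numbers, which makes attachment useless as a test for the damage. At 4 °C the preparation serves for two weeks, at the cost of roughly one quarter of its fusion activity. Hold the stock at that temperature for all ten days, and begin each session by confirming that a control membrane is smooth and that its bound particles fuse.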